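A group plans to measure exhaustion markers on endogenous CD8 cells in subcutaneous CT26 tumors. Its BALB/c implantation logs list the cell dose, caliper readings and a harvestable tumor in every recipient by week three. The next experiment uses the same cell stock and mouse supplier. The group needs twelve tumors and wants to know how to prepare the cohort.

Begin with how a tumor becomes a sample. If N mice are injected and a fraction p establish tumors, the expected yield is N × p. Establishment requires the graft to outgrow early killing.

With a strong model antigen, CD8 attack can keep p low even at higher cell doses. One 200 µg intraperitoneal injection of depleting anti-CD8 at inoculation can then bring p to one. Because the antibody wanes, abundant CD8 cells with exhaustion markers populate the tumor by about three weeks.

The greatest possible gain is therefore N × (1 − p) tumors. Against this stands a cost, since disturbing the implantation response can prevent cures by radiation plus anti-CTLA4. Whether it does so when that pairing starts three weeks after depletion is unknown, so therapy experiments would need undepleted treated controls and CD103 staining.

Here the logs show a tumor in every recipient. Thus p is already about one, and the gain is about zero. Implant twelve mice at the usual dose, plus any customary spares, without depletion. Harvest and stain on the normal schedule.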